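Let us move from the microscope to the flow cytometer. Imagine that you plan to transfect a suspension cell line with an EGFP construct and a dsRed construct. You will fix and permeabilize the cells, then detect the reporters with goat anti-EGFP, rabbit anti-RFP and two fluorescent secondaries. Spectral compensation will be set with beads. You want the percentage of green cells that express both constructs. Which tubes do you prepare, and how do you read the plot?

You will be tempted to draw quadrants and call the upper right one co-expression. But compensation corrects for overlapping spectra, and it does not establish that an antibody has labeled the right cell. In fixed mouse cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination stains EGFP-only cells for both reporters. Something similar could conceivably happen in your tubes, so find out before you count.

First, prepare cells with EGFP alone and cells with dsRed alone. Give each the complete stain, meaning both primaries and both secondaries. A green sample that gets only the green reagents will miss the problem.

Second, run those tubes with your experimental voltages and compensation. Watch whether the EGFP-only cells rise into the red gate. This is the tube that matters most, because the error in those cultures goes in one direction, and dsRed cells remain red-only. Be particularly wary if almost all your green cells are red, however much you hoped for that.

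Third, if the EGFP-only cells are red, use a different antibody combination. Perhaps the anti-RFP is recognizing EGFP, or perhaps a secondary is at fault, but in either case you cannot use that stain to count double positives. Test the whole replacement set on both controls, since a new anti-RFP alone might not fix things. Then stain fresh samples and count again.

What if you have no other antibodies? Try reading native dsRed in spare cells, omitting the red immunostain. Run the same controls, and check that you can still detect the dim dsRed cells.

Had you transfected two populations separately and mixed them, you could get by with calling all green cells EGFP and red-only cells dsRed, possibly at some cost in accuracy. That rule cannot measure co-expression, which is today's question.

So add the two fully stained control tubes. When the green one stays out of the red gate and the red one is detected cleanly, divide double-positive events by all green events and report that percentage.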